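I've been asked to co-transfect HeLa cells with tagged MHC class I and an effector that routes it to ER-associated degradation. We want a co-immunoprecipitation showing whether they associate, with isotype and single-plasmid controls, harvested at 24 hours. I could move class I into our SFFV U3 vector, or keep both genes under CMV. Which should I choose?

Protein sticking to the beads is the obvious worry, but the controls would expose that.

What makes me pause is the strong promoter on the substrate. A protein made in great excess can outrun whatever normally removes it. CMV-driven class I can stay largely stable despite binding its effector, probably because the cell's disposal machinery is full. To measure degradation, I would use SFFV U3 and settle the substrate level before the effector's.

But that misleads only when loss is the readout, and mine is association. Slow disposal preserves the very complexes I need to catch. I'll keep both genes under CMV, harvest at 24 hours, and report the result as a test of binding.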